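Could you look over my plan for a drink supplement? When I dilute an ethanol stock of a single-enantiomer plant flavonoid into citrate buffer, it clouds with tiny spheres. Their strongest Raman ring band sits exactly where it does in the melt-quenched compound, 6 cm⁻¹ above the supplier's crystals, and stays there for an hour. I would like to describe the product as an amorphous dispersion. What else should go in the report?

Writing "amorphous" now could mislabel crystals. Your band argues only against the supplier's form. Another polymorph can share the melt's position and preserve the droplets' shape.

Sample the cloudy liquid and any sediment separately throughout the hour, measuring immediately while wet. Compare whole spectra with the melt, including 2850–3100 cm⁻¹. Even if they match, test for order using second harmonic generation, which detects single-enantiomer crystals, rotating the polarization to catch dark ones. Polarized microscopy or diffraction can substitute. Report amorphous material only where the whole spectrum matches and no order appears.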